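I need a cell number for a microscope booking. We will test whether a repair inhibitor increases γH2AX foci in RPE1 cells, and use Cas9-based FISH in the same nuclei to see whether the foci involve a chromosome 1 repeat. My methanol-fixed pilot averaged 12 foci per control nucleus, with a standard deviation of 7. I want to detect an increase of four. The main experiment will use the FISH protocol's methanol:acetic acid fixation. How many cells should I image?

Put both antibody incubations ahead of the acid, or your pilot cannot guide the booking. Acid applied first extracts histones and could leave almost nothing to count, which extra cells would not remedy. Finished staining keeps roughly its original count without crosslinking.

The sequence is prechilled 100% methanol for 5 minutes at −20°C, PBS, 1% BSA, primary overnight at 4°C, and fluorescent secondary for one hour at room temperature. Then come fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C, three PBS washes and FISH at 37°C.

You can then use your pilot values undiscounted. For 80% power at two-sided 5% significance, n ≈ 16 × SD²/difference² = 16 × 49/16 = 49. Book about 50 cells per condition in each independent replicate, revising for variation between replicates. Rare events at the repeat will need more.

Contrast and measured colocalization can fall, so set thresholds and overlap baselines on fully processed cells. Because retention is sparsely documented and inconsistent across labs, first confirm that post-FISH counts match methanol-only counts, including at low damage.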